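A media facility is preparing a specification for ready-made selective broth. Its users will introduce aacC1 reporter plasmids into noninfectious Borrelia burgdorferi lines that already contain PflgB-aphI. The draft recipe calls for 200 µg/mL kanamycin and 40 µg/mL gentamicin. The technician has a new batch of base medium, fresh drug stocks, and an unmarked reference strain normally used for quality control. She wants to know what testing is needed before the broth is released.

Titrate gentamicin against the users' own marked parent before fixing the recipe.

**Question 1. Why is the usual reference strain insufficient?**

It is easier to inhibit than the cells the broth must suppress. Expect a gentamicin minimum inhibitory concentration (MIC) near 20 µg/mL without PflgB-aphI and about four times that with it. Broth containing 40 µg/mL could pass quality control and still let untransformed recipients multiply. The recipe needs at least 80 µg/mL gentamicin, with kanamycin unchanged at 200 µg/mL.

**Question 2. How should the technician measure the requirement?**

She obtains the marked parent and an aacC1 strain to run with her unmarked reference. Using the new medium, she prepares twofold gentamicin dilutions for final concentrations of 10 through 640 µg/mL and includes a drug-free control. In at least two wells per strain and dose, she combines 100 µL of double-strength drug with 100 µL of culture at 20,000 cells/mL. The plate spends at least four days at 34°C under 5% CO2. She then inspects a minimum of five dark-field views per well, treating any motile cell as growth. After several further days, she looks for orange or yellow medium. The MIC is the lowest dose whose wells stay red and lack motile cells.

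**Question 3. What should the final specification say?**

It should give a dose that meets or exceeds the parent's MIC and sits far below the aacC1 strain's. For an MIC of 80 µg/mL, 160 offers a reasonable cushion for denser, longer cultures, although this margin is unvalidated. Users should keep an equally dense no-DNA control for the whole selection. Anyone holding candidates selected at 40 should passage them at the higher dose beside the parent and verify the construct by PCR. The specification covers only the tested background and cassette in liquid, so other uses require retesting.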